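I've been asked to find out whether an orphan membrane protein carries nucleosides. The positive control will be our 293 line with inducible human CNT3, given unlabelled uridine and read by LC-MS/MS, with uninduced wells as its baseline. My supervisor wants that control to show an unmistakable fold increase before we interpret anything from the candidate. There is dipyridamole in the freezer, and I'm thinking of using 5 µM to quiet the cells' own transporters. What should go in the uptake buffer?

My control will be judged on fold increase, so I have to think about its denominator. In this CNT3 line, 5 µM dipyridamole nearly quadruples the uninduced uridine signal while only about doubling the induced one. I would see bigger peaks and feel reassured, having actually halved my ratio.

I need 50 nM nitrobenzylthioinosine (NBMPR), the selective ENT1 blocker. I'll add it together with 10 µM uridine, incubate for 10 minutes at 37 °C, and divide induced by uninduced signal. I can expect a little over twentyfold, because the induced signal rises while controls stay about where they would be without inhibitor. If the order is late, plain uridine will do nearly as well.

The candidate needs its own check, since the dipyridamole penalty isn't established for other transporters. I'll run its induced and uninduced cells side by side, with and without the inhibitor I intend to use. A proportionally larger rise in uninduced cells, beyond replicate scatter, would mean that inhibitor is costing me contrast. For the positive control, I'm ordering NBMPR today.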